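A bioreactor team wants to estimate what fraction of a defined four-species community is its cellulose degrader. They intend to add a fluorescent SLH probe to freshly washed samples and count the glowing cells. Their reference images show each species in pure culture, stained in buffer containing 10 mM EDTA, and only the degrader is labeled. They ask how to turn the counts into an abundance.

Let f(i) be the fraction of cells belonging to species i, and p(i) the probability that such a cell labels under the counting conditions. The bright fraction is then

B = Σ f(i) × p(i).

For the degrader d, this reduces to f(d) = B / p(d) only if p is effectively zero for all other members.

Now consider what sets p. An untreated cell offers its exposed sites. EDTA releases lipopolysaccharide and disrupts S-layers, so a treated cell offers those sites, minus any lost or disabled, plus any uncovered. The reference images thus measure a different probability, q. Since sites can be both lost and gained, q can lie above or below p, and q = 0 does not imply p = 0. Lacking the usual wall polysaccharide does not imply it either, because another ligand could lie in the disrupted layer. It follows that p must be measured for every member.

1. Split washed exponential-phase cultures of all four species into portions with and without 10 mM EDTA.
2. Begin with about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for one hour at 37°C, followed by two washes.
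3. Include the bare tag and a binding-site mutant already shown not to label the native host.
4. Count intact cells under phase contrast. The labeled fractions give p without EDTA and q with it.
5. Read each pair. Labeling only when untreated is EDTA-sensitive binding and contributes to B. Labeling in both also contributes. A gain with EDTA suggests masked sites, and darkness in both means no detectable binding.
6. Use B / p(d) only if the other three are dark untreated. Otherwise it overestimates the degrader, and an independent marker is needed.

Support for these losses is only qualitative, with no known frequency, so check the calculation on mixtures of known composition.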